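A flat trace for H3K56 acetylation, a tag on new histones, seems to say that none arrive at a repaired DNA break in yeast. They do arrive, but sirtuin enzymes probably strip the tag before it builds up. Inhibiting those enzymes uncovers a brief rise.

Likewise, an unchanged count of tick larvae on a drug-treated mouse seems to say that none finished feeding. Yet latecomers and newly visible larvae replace those that drop off full, so the fallen ones must be collected. In both cases, opposing flows conceal real traffic.

**Exercise**

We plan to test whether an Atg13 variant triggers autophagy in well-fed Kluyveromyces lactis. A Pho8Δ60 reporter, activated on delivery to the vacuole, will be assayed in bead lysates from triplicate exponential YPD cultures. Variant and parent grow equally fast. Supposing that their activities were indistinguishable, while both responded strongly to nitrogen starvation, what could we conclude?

**Solution**

The assay samples a pool that is being filled and depleted at once, and such a pool can stay low despite steady input. Reporter activation matches histone tagging or larval attachment, while growth, which shares enzyme among ever more cells, matches erasure or detachment. We could therefore dismiss an active variant. Unlike the ticks, nothing drops out to be collected, so we should slow the loss, as with the histones.

The result would be inconclusive. In Saccharomyces cerevisiae, constitutive autophagy can go undetected in YPD, probably because division dilutes the signal toward background. Equal growth doesn't restore the difference, and starved controls escape the problem by barely dividing. There, 200 mM hydroxyurea for four to eight hours lets signal accumulate without inhibiting TORC1, the kinase that restrains autophagy. For K. lactis this remains a suspicion. Find an arresting dose, verify that TORC1 stays active and the parent stays at baseline, and compare the arrested strains at both times.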